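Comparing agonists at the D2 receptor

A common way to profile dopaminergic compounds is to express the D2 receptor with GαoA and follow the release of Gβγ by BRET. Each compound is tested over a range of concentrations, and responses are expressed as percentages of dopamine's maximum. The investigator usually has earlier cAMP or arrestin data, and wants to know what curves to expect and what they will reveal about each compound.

Begin by gauging amplification. A dopamine EC50 of a few nanomolar, tens of times below its value for GRK2 recruitment, indicates a large receptor reserve. Under these conditions, expect even very weak agonists to reach 95-100% of dopamine's maximum. This can include compounds scored as inactive by cAMP measurement. Forecasting an intermediate plateau fails because a small stimulus already fills the sensor's range.

Efficacy must therefore be ranked with a less amplified response, such as Gαi1 activation or arrestin recruitment. Match the read times and keep GRK2 levels consistent.

For bias, fit each pathway globally to the operational model:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

Here A is concentration, τ is efficacy and KA is the functional dissociation constant. All agonists share the system maximum Em and slope n. Subtract dopamine's log(τ/KA) from each compound's, and infer bias only when these differences vary significantly between pathways.

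Not every laboratory observes saturation, and lower expression or earlier reads may restore partial responses. Check whether the weak agonist aripiprazole reaches dopamine's plateau in your cells.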